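A hasty reader, seeing catalase weaken a honey's antibacterial action, would credit the whole loss to peroxide, which that enzyme destroys. But catalase also weakens inhibition by methylglyoxal, another ingredient, for reasons still unsettled, so peroxide's share can come out too large. An inhibitor reports on everything it disturbs, whatever we bought it for.

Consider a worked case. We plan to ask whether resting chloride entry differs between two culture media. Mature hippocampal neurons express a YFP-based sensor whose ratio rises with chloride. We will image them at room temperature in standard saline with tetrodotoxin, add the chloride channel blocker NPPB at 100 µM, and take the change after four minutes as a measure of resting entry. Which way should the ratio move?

Here too, a difference made by one inhibitor is assigned to one process. That fails when the inhibitor also alters something else that feeds the measurement. NPPB corresponds to catalase, its channels to peroxide, and the unblocked chloride routes to methylglyoxal. Unlike the honey case, however, the second effect opposes the first, and the likely link is voltage. NPPB depolarizes these neurons by roughly 10 mV, enough to raise passive equilibrium chloride by half.

The ratio may therefore go up. Since acid also quenches YFP, real influx could easily be discarded as an artefact.

Blocking a chloride pathway can raise neuronal chloride, probably because depolarization drives entry through the remaining routes, although the evidence is thin. Before blaming pH, repeat the treatment with gluconate replacing all but about 8 mM of external chloride. A rise that vanishes supports influx, while one that persists suggests pH or optical interference. Then measure NPPB's effect on voltage by current clamp in neurons from each medium.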